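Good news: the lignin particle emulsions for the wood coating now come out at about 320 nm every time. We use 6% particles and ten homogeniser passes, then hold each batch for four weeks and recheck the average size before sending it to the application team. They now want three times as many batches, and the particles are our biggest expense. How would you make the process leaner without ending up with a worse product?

I'd cut particles first, keeping your current recipe as the control.

- Centrifuge a sample and measure the unadsorbed lignin. If there's plenty, try 5.5, 5 and 4%. If there's little, cutting it will probably enlarge the droplets.
- Sample after four, six, eight and ten passes, and stop where the distribution levels off.
- Make larger batches and split them, if the team allows, to reduce losses and testing.
- Keep the four-week hold for changed recipes until a shorter test, such as a week at 40 °C, reliably predicts it. If your average comes from DLS, it may stay flat while droplets coarsen, especially with a slightly water-soluble oil. Compare fresh and aged distribution widths for each recipe, ideally by analytical centrifugation, which separates droplets by size, or at least look for rising DLS polydispersity. Check for oversized droplets and free oil too.

Before switching, have the application team test panels from three batches, since spare lignin may contribute to viscosity or UV protection.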